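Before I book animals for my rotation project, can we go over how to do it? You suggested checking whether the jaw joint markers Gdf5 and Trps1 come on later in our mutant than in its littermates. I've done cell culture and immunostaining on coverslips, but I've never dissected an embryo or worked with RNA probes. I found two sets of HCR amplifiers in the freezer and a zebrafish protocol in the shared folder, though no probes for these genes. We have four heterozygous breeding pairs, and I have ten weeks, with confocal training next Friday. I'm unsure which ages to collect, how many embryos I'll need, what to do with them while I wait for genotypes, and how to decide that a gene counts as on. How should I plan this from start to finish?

Order mouse probes now, matching your amplifiers' initiators, and get the manufacturer's fresh-frozen section protocol. Start timed matings once animal approval is confirmed, and learn dissection, sectioning and staining on spare wild types during weeks one to three.

Pilot E12.5 to E14.5, then choose two ages spanning onset. Aim for three mutants and three wild-type littermates per age. Only a quarter will be homozygous, so budget four litters overall at minimum and request extra females, since each collection uses one.

Freeze unfixed heads individually in OCT and store at −80°C while you genotype yolk sacs. Use serial cryosections, fixed 15 minutes in cold 4% paraformaldehyde, because whole mounts can miss faint early jaw expression and make onset look late. Stain by week eight, leaving two weeks for analysis.

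Score blind, calling a gene on when joint signal exceeds no-probe controls in consecutive sections. Photograph limbs for staging, so general delay doesn't fool you.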